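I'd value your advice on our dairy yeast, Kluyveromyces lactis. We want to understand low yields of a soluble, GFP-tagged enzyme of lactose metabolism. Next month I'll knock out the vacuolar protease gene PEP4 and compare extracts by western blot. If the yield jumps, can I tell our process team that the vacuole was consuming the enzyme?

Put both strains under the microscope first. In Saccharomyces cerevisiae missing the phosphatase Sit4, this knockout greatly increases the overexpressed adaptor Aly2-GFP, yet the gain is cytoplasmic and vacuoles collect no GFP. That might not carry over to your enzyme, but if it does, you would blame a compartment without evidence.

Stain vacuoles with CMAC dye and inspect cells individually. If they hold GFP, blot for a free GFP band near 27 kDa that depends on Pep4. With both findings, name the vacuole. Otherwise, tell the team simply that the knockout improves yield.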